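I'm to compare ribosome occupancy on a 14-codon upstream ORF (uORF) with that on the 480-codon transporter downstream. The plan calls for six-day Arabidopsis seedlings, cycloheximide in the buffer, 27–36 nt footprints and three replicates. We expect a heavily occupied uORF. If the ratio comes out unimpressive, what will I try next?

I'll be counting only one size of fragment, in two very different regions. If their size mixtures differ, the count will miss more from one than from the other.

Ribosomes with vacant A-sites protect about 21–25 nt, even with cycloheximide, and fall below my cut. Their footprints can be enriched around starts, and one lab's evidence adds stops and leaders. That describes all of my uORF but little of the transporter. The ratio would probably be low, perhaps only slightly, and I might wrongly call the uORF lightly used. Agreement between replicates wouldn't warn me.

Since findings vary between labs, I need my own measurement. I'll remake the libraries from 20–38 nt, verify that the short reads are periodic, and normalize each size class separately to see where it gathers. Then I'll compare the ratio from long reads alone with the ratio from both classes.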